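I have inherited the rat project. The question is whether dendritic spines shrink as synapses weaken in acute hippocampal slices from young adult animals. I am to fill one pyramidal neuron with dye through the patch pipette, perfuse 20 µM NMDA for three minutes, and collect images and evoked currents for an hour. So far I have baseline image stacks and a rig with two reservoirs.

Everything depends on that one neuron staying healthy, so I need to decide how the stimulus stops. Rinsing leaves NMDA in the tissue for a while, and a depolarized cell has lost much of its magnesium block. That probably explains why some neurons never repolarize after washout alone. I could end up photographing injury and calling it plasticity.

I therefore need a third reservoir, primed with the antagonist APV at 100 µM. It will take over the moment the three NMDA minutes finish and run for five minutes before I return to ACSF. All solutions will contain 1.3 mM magnesium and 1 mM sodium ascorbate, which reportedly help cell health. I must match the tubing delays, since APV arriving early could block the depression I want.

Control neurons will get the same imaging and APV without NMDA. These settings come from mouse CA1, and even there the benefit is unmeasured. My first rat recordings will check that resting potential recovers and currents still depress, and I will tally every cell that stays depolarized.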